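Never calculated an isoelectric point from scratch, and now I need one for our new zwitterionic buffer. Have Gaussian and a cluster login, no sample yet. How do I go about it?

Calculate the two pKas on either side of the neutral form and average them to get the pI.

- Build the cation, zwitterion and anion, with several conformers each.
- Run each with M062X/6-311+G(d,p) Opt Freq SCRF=(SMD,Solvent=Water). Keep the lowest free energy without imaginary frequencies, checking that the zwitterion's proton stays on nitrogen.
- Repeat for a similar buffer with known pKas, to cancel systematic error.
- For each step, subtract the reference's deprotonation free energy from yours in kcal/mol, divide by 1.364 (at 25 °C), and add the reference pKa.

Expect uncertainty of about one unit, or more for a sulfonic acid, although its net charge stays near zero over a broad range anyway. Any extra ionizable groups need their own charge states. Confirm by titration once you have a sample.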